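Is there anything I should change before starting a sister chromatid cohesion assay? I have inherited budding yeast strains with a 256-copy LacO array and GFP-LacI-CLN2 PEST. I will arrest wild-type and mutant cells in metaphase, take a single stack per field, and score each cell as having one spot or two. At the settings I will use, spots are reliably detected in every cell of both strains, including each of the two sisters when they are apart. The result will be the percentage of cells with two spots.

You can use them as they are. The CLN2 degron becomes a problem when you need more signal. In budding yeast, it makes N-terminally tagged GFP-LacI spots about 15-fold dimmer than stable protein from a weak promoter at equivalent background. If you were missing spots, I would tell you to switch to degron-free GFP-LacI under REV1.

But you already detect them in every cell, separated sisters included, and you are only counting. Extra brightness would leave those counts unchanged. Keep your settings, score the images blind to genotype, and start the assay.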